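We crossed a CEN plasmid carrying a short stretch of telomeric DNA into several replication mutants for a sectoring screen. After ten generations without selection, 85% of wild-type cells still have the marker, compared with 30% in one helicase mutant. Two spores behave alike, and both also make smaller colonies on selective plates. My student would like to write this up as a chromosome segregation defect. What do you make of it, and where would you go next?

You have evidence of plasmid instability, but calling it a segregation defect is premature. Assuming all cells started with the plasmid, the loss rates are roughly 1.6% and 11% per generation. In a helicase mutant, my first bet is trouble replicating the telomeric tract, followed by a general replication defect, with true missegregation third. Small colonies on selective plates fit any of these, and two matching spores support linkage without proving it.

The most useful next experiment compares the same plasmid with and without the tract in freshly transformed wild type and mutant. Use at least five transformants each, measure the marker-positive fraction at both the start and the end, and count actual doublings. Compare growth without the plasmid too, since faster growth of plasmid-free cells exaggerates loss. If your mutant is pif1-m2, a circle carrying telomeric DNA may give few or no transformants, possibly because the repeats hinder its establishment or maintenance. Should only the empty vector transform, introduce both plasmids by crossing instead.

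If instability requires the tract, check recovered plasmids for rearrangements, reverse the repeat, and look for fork pausing on 2D gels. If the empty vector is also unstable, try adding extra origins, as rescue would point to an initiation problem. Confirm either result by complementing with the wild-type helicase gene.

To claim missegregation, your student needs to distinguish 2:0 from 1:0 events, using a dosage-sensitive colour marker such as ade3-2p or SUP11, and then show an effect on a chromosome or chromosome fragment. Until then, I would write "reduced mitotic stability of a plasmid carrying telomeric DNA."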